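A reagent that lets me see a living process is also a treatment, and my controls get it too. That links two things I've been reading.

Bafilomycin halts the final digestion step of autophagy so that cellular recycling can be measured. It also turns up an initiating signal in well-fed cells, probably via reactive oxygen species. Anyone using those cells as the reference can underestimate the response to starvation.

MitoTracker Red can exaggerate the length of mitochondria in live plants, though the reason is uncertain. Staining more seedlings just gives a more precise estimate of the stained length.

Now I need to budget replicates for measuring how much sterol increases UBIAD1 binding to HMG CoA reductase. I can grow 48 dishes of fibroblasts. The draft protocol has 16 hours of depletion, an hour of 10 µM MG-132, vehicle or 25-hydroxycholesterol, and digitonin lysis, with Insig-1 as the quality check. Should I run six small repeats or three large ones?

Either way, all my cells would be living with an additive, and repetition can't average out an influence common to every sample. Like bafilomycin, MG-132 blocks disposal and may compress the contrast I want. As with the dye, my repeats could agree and still mislead.

What's known here, though sparse and unquantified, is that MG-132 saves reductase and increases associated Insig-1 while decreasing associated UBIAD1. So my quality check would pass, and I might report weak recruitment or none.

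I'll spend the dishes on two inhibitor-free arms, vehicle and 1 µg/ml sterol for 45 minutes, without geranylgeraniol or extra mevalonate. A small pilot under those conditions will tell me how many dishes give measurable bait, and that will set the number of repeats. I'll divide background-subtracted UBIAD1 by precipitated reductase. Any spare dishes can supply matching inhibitor arms, but no negative from those will count without its drug-free counterpart.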